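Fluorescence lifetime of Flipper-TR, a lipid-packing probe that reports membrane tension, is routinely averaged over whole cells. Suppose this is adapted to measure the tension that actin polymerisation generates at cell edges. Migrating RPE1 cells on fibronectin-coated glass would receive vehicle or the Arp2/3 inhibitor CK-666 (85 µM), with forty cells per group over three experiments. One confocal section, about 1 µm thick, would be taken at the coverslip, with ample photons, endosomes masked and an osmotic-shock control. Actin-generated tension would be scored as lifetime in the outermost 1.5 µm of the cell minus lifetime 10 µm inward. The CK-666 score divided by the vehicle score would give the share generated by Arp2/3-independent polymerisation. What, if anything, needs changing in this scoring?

The ratio gives a share only if the score is proportional to actin-generated tension and would be zero without it. Photon noise, endosomal signal and probe responsiveness are covered by the stated design. Osmotic shock, however, shows only that lifetime responds to tension, leaving open whether two regions at equal tension have equal lifetimes.

That depends on what each region contains. A lamellipodium is roughly 0.1 to 0.2 µm thick, so a 1 µm section at the edge collects both the upper and lower membranes. At 10 µm inward, the cell is generally thicker, and the section collects mainly the lower, adherent membrane. Flipper-TR reports lipid packing, which depends on composition as well as tension, and the free and adherent surfaces need not match in either. The score can therefore contain an offset unrelated to polymerisation.

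Such an offset does not cancel on division. For illustration, an offset of 0.10 ns plus an actin contribution of 0.10 ns gives a vehicle score of 0.20 ns. If CK-666 abolished the entire actin contribution, the ratio would still assign 50% to Arp2/3-independent polymerisation.

Subtracting a score from cells with polymerisation arrested would help only if the offset stayed constant. Yet CK-666 tends to remove lamellipodia, changing edge thickness and hence the mixture of membranes sampled, and other actin drugs also alter shape. Remaining nucleators may also gain monomer when Arp2/3 is inhibited, so their contribution need not equal that in untreated cells.

The ratio should therefore be dropped as a measure of share. Instead, report the vehicle minus CK-666 difference in nanoseconds as a CK-666-sensitive lifetime contrast, comparing regions of matched thickness, checked with a z-stack, so that both groups sample the same membranes. Leave the residual score unassigned, since it need not represent polymerisation at all.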